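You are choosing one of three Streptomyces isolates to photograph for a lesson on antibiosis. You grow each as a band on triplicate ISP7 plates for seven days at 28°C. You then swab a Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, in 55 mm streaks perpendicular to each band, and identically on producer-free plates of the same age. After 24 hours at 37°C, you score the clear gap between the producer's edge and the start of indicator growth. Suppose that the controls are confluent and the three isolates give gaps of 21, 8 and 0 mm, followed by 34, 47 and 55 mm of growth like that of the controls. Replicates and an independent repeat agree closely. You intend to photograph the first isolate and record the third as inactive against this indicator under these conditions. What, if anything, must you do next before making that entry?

A gap of zero means that Klebsiella grew right up to the third isolate's edge, where any diffusing antibiotic should be most concentrated. Could I be overlooking inhibition elsewhere along the streak? The gaps and growth lengths add to 55 mm for all three isolates, so every streak is fully accounted for. The third has no missing stretch at the far end, and its growth resembles the controls, which also argues against partial inhibition that a gap measurement would miss.

A negative result would mean little if the assay were unable to show antibiosis. Here, though, the same medium, timing and standardised inoculum gave gaps of 21 and 8 mm with the other isolates, so this indicator can be visibly inhibited in this arrangement. Confluent growth on producer-free plates of the same age shows that week-old ISP7 supports it well. Uneven swabbing or one poorly grown band is an unlikely explanation when triplicates and an independent repeat agree closely.

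The third isolate might produce an antibiotic on another medium, after longer growth, or against a more susceptible organism. Streptomyces secondary metabolism depends strongly on conditions, and the outer membrane of Klebsiella excludes many compounds. My entry, however, is limited to this indicator under these conditions. Finding activity elsewhere would leave it true, so further screening would cost at least another week without changing what I write.

As for the first isolate, these plates do not tell me which substance causes the gap, or whether local changes in pH or nutrients contribute. That would matter if I were claiming a particular antibiotic. For a lesson, a large and reproducible zone of inhibition is a suitable illustration, and its chemistry has no bearing on the third isolate's result.

I am confident that nothing more is needed. I will photograph the first isolate and record the third as inactive against this indicator under these conditions.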